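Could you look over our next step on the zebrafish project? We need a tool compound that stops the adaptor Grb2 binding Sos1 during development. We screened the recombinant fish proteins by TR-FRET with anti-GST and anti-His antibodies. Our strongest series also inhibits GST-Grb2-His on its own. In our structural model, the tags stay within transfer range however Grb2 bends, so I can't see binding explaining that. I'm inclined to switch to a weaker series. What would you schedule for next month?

I would hold on to the strong series and begin with a control that contains only the tags. Your model describes one molecule, but GST forms dimers. Part of the signal may travel between molecules, and a Grb2 ligand could alter their association. This mechanism has not been established, but it means distances within a monomer cannot rule out binding. As long as Grb2 is in the well, inhibition there is ambiguous.

In week one, obtain His-tagged GST. Find the concentration of GST-Grb2-His that reproduces your primary signal and use it for both controls, keeping the buffer and antibodies identical. This gives GST a comparable opportunity to dimerise in each.

In week two, put dilutions of both series through the primary assay and both controls. Convert the readings to R = 10,000 × E665 / E620, where E is emission at that wavelength, and then to percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Examine raw donor counts for optical effects.

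The His-GST curve makes the decision. If it falls over roughly the same doses as the primary curve, abandon that compound. If it stays level while GST-Grb2-His falls, you have a candidate Grb2 binder, even when the potency equals that in the primary assay. Anything level in both controls also continues, although you won't know where it binds.

In week three, use SPR or thermophoresis on Grb2 without GST, comparing both kinds of survivor.

In week four, immunoprecipitate native Grb2 from treated zebrafish cells and quantify Sos1 relative to the Grb2 recovered. Then examine downstream signalling in cells.

Keep the weaker series in reserve. Experience with this control pattern is very limited, and a compound that clumps or denatures Grb2 could produce it too.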